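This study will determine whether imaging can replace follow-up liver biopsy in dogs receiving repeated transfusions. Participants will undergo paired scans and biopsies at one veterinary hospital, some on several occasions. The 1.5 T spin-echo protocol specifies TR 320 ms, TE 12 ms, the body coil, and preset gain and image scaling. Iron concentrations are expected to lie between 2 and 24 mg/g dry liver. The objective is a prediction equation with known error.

Conventional analysis normalizes liver intensity to paraspinal muscle, which carries muscle variability into the result. With preset acquisition, short TR and moderate loading, this penalty may exceed the scaling error removed. The primary predictor will therefore be unnormalized mean liver intensity, S.

A reader will measure S in a central region of approximately 1 cm², excluding vessels and artifacts, and will sample muscle on the same slice. We will fit ln(iron) = a + b × S with a random effect for dog and signal-dependent residual variance. Estimates will be reported as exp(a + b × S).

Existing support is preliminary and does not extend to dogs, so a secondary analysis will substitute liver/muscle for S. Both models will be assessed by residual scatter within the target range and by percentage disagreement with biopsy under leave-one-dog-out validation. The ratio will be preferred only if it is more precise.

Fibrotic livers will be evaluated separately. Weekly phantom scans will monitor stability, and any change of scanner, coil, gain or scaling will trigger recalibration.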